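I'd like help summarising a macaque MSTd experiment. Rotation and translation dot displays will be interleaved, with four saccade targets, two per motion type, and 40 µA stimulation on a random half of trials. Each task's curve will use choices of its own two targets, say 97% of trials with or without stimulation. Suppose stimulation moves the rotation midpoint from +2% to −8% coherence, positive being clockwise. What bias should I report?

Microstimulation in MSTd activates a cluster of neurons with similar motion preferences, adding a signal that the monkey treats as visual evidence. The horizontal shift of the psychometric curve expresses that signal as an equivalent coherence.

With interleaved tasks, the monkey sometimes picks a target for the wrong motion type, and dropping those trials could distort the curve if stimulation diverted many choices that way. Here only 3% are dropped, with or without stimulation. Even if they all came from one response, the choice proportion near the midpoint would move by roughly 1.5 percentage points. On a typical curve, that is worth around 1% coherence or less, far below your effect.

Report a bias of 10% coherence toward clockwise rotation. The midpoint shift is −8 − (+2) = −10 percentage points, meaning that the stimulated monkey needs 8% counterclockwise coherence to choose both directions equally often. The +2% is a slight baseline counterclockwise preference, which the subtraction removes. Give the shift with its confidence interval from the fits.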